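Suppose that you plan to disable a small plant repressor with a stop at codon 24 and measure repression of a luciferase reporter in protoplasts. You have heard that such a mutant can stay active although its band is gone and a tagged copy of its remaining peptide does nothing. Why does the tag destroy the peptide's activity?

The tag's guilt is only a conjecture. Plasmid-expressed Puumala virus NSs stopped at codon 21 loses its tagged bands yet fully inhibits an interferon reporter, while its first 20 residues, tagged, are inactive. The free peptide probably does the work, but the fragment could fail through either its tag or its missing downstream sequence. Your repressor need not behave alike. Assay the exact codon 24 allele, its peptide unfused, beside wild type, empty vector and a matching codon 2 stop checked for downstream products. Call it null only if the two stops behave alike.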